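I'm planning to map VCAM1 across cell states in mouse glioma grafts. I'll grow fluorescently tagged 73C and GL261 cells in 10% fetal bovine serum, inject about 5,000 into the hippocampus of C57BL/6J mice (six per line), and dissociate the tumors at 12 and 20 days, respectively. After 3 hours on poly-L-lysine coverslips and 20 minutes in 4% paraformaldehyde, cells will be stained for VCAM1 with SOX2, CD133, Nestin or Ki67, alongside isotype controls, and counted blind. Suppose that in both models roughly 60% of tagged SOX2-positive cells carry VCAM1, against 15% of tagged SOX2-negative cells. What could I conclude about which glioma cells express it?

The detail that stands out is that you are staining a surface protein after dissociation. Proteases can strip VCAM1, three hours may not fully restore it, and some cells will fail to attach, so your percentages may differ from those in intact tumor. To create this pattern, though, handling would have to remove VCAM1 far more efficiently from SOX2-negative cells, or select very differently on VCAM1 within each group. Both populations share the same digest and coverslip, and a general loss of signal would lower both percentages. It is an unlikely source of a fourfold difference in two models.

You could therefore conclude that VCAM1 is preferentially expressed by SOX2-positive tumor cells in both grafts, provided the difference holds across the six mice per line, with each mouse counted as one replicate. The fluorescent tag assigns the signal to glioma cells, which matters because host endothelium, astrocytes and hippocampal neural stem cells can also carry VCAM1. The isotype controls and blind counting support the scoring.

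The two markers overlap only partly. About 40% of SOX2-positive cells lack detectable VCAM1, and some SOX2-negative cells have it. Whether most VCAM1-positive cells express SOX2 depends on how common SOX2 is. With your figures, that is true once more than 20% of tumor cells are SOX2-positive, so report that proportion too.

Similar enrichment among CD133-positive and Nestin-positive cells would support describing VCAM1 as associated with a stem-like or progenitor marker state. Ki67 will tell you separately whether it favors cycling cells. Self-renewal and tumor initiation are functional properties that these stains do not measure, so your finding is that SOX2-positive glioma cells are about four times as likely to carry VCAM1 at the times sampled.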